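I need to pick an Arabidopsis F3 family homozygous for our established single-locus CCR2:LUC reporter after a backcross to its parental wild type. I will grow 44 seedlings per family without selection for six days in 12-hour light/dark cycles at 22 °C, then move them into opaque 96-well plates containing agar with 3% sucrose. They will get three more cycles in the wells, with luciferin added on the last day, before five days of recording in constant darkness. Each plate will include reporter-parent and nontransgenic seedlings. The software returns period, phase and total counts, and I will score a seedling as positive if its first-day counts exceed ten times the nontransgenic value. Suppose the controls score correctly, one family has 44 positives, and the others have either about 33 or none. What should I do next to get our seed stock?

Your counts fall into the three classes that a single locus should give. An F2 parent without the reporter produces no positives, a hemizygous one produces about three quarters, or 33 of 44, and a homozygous one produces all positives. Could your best family be a segregating one that got lucky? The probability is 0.75 to the 44th power, about three in a million, which stays negligible even across dozens of families.

That calculation needs the seedlings to be a fair sample. Antibiotic selection would have removed the noncarriers and made a segregating family look uniform, but you are growing them without it. You also transfer them before adding luciferin, so you cannot be favouring the ones that glow.

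The other way to get a false perfect score is for roughly eleven noncarriers all to be called positive. Light from neighbouring wells is the plausible route, but the plates are opaque, your threshold is ten times background, and the nontransgenic seedlings on those same plates score correctly. The families with about 33 positives reassure me further, because their negatives are being recognized among glowing siblings at just the expected rate.

Sucrose and constant darkness can affect the rhythm and its strength, but you are scoring total light on the first day, and the reporter parent shows that this works under your conditions. Period and phase do not enter the decision. Silencing or damage during transfer would make carriers look negative, which could cost you a good family but could not produce 44 positives. Nor do you need to tell one copy from two by brightness, since the evidence lies in the absence of segregation.

I would be very confident that this family is homozygous, and another generation of testing or a copy-number assay would add work without changing your choice. Sow some of its remaining F3 seed, let the plants self-pollinate, and collect their F4 seed as your stock.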